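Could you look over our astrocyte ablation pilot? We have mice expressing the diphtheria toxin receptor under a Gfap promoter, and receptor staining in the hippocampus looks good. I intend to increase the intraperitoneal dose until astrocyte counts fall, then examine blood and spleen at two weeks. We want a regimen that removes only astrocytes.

Let body-wide Gfap expression determine your tissue list. It will include gut, because enteric glia express Gfap, and blood and spleen cannot reveal their loss. Circulating toxin can kill peripheral cells before brain cells respond. In Tmem119-Cre, Cx3cr1-LSL-DTR mice, for example, lung interstitial macrophages express both supposed microglial markers and disappear at around a tenth of the dose that reduces microglia.

Your line needs its own titration. Include vehicle, treated receptor-negative littermates and doses reaching at least tenfold below the brain-effective dose. Count astrocytes and each candidate population together on days 1, 3 and 7.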